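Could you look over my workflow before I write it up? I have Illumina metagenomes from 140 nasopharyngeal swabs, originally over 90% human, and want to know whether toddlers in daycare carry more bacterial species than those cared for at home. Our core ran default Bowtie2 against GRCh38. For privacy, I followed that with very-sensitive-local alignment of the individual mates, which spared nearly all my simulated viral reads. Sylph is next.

Measure what your extra pass does to the real swabs first. For nasal material, plan for it to cut Sylph richness by roughly two-thirds, despite the earlier cleaning. Your viral simulation does not test bacteria near the detection limit. A Bray-Curtis check would also miss the problem, since the species that vanish hold little of the total abundance.

1. Preserve the core's files under controlled access.
2. Make two versions against T2T-CHM13, one with default end-to-end alignment and one with `--very-sensitive-local` and unpaired mates. Keep a pair only if both mates survive.
3. Run Sylph identically on both. For each child, calculate 1 − (sensitive count / default count). This fractional loss is your most important check. Compare Shannon diversity, which may fall, and evenness, which may rise.
4. Find consistently depleted species using a model with filter as a fixed effect and sample as a random effect.
5. Examine estimated average nucleotide identity in surviving species. A decrease hints that bacterial reads were removed, and an increase hints that human interference was removed. This is only a heuristic. Inspect several species, as limited evidence suggests low-GC genomes suffer more.
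6. For missing species that matter to you, align the discarded reads to their genomes and the human genome. Full-length bacterial matches spread across the genome suggest real loss. Better human matches suggest a false call.
7. Report the daycare comparison under both filters and say whether it holds under each. Reprocess any public comparison data to match.
8. Deposit the sensitive T2T-CHM13 files, because default GRCh38 cleaning can leave enough human reads to reveal sex. Finding nothing on a rerun with the same settings and reference does not prove anonymity.

Neither count is established as correct. Evidence for the size of the drop is confined to nasal data and Sylph, so rely on the loss you measure.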